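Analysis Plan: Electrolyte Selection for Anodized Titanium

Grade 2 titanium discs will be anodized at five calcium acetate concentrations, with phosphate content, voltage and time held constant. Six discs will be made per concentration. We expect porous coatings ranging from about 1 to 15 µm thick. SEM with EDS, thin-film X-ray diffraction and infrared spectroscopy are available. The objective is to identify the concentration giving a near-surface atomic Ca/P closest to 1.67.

The primary outcome will be Ca/P in the outermost 2 µm of polished cross-sections. Face-on readings will eliminate no recipe, since they can be inflated relative to sections by a coating-dependent amount reaching roughly 0.5, which could reverse the ranking.

After diffraction and face-on spectra are recorded, three discs per concentration will be sectioned, mounted conductively and polished to a colloidal silica finish. Sections with a lost outer edge will be prepared again. Each will receive a metal-to-resin line scan at 12 kV, sampled at three points per micrometer, or ten for thin coatings.

The averaging window will end where calcium and phosphorus fall into resin and will exclude voids. It will shrink as needed to avoid the titania-rich layer, and will be 0.5 µm for coatings near 1 µm. We will divide mean Ca atomic percent by mean P atomic percent within each scan, then report each concentration's mean and standard deviation.

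Because the procedure has limited supporting evidence, rankings will be checked against diffraction, with infrared used to detect carbonate. Face-on values will also be tabulated in case polishing leaches calcium.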